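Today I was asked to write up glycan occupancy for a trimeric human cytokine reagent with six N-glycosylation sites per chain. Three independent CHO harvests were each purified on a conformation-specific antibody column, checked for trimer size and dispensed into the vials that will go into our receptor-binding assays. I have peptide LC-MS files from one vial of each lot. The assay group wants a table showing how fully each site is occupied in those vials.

The antibody column deserves a moment's thought. An antibody that depends on conformation or glycans can enrich a subpopulation whose occupancy differs from that of the harvest, even at sites distant from its epitope. That causes trouble when someone uses the eluate to describe all the trimer the cells secreted. For such a claim, I would want tag capture followed by size exclusion.

Here, the group is asking about the vials, and the vials are what we sampled. Whatever the column favored is now part of the reagent they will use. There is no mismatch between the measured population and the population of interest, so the ordinary analysis is right. A tag-purified preparation could include molecules that never enter their assays.

I will proceed as follows.

1. I will define the material at the top of the report as the finished, antibody-purified trimer and list the three lots.
2. I will confirm that the samples were digested and acquired in the same way, then process the files with identical settings.
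3. For each of the six sites, I will identify the glycosylated and unglycosylated peptide signals. If coverage is inadequate, I will mark the site as undetermined.
4. I will calculate occupancy as 100 × glycosylated signal / (glycosylated signal + unglycosylated signal). Percentage vacancy is 100 minus that value.
5. I will show each lot separately, along with the mean and range at every site. A single average across the protein could hide a poorly occupied position that matters to the assay group.
6. I will name the purification route in the table heading and in any figure legends, so that later readers know what the numbers cover.

The values need no purification correction, and I have no reason to request a new construct or more cultures. I can prepare the table from the files already in hand.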